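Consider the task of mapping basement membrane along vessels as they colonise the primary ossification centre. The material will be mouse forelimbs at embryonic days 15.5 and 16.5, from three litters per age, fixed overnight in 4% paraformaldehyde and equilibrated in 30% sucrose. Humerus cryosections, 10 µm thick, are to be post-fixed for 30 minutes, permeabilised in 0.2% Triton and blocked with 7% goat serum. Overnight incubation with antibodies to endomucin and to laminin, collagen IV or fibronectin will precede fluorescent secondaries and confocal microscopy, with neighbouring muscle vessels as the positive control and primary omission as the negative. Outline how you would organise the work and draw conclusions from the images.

There is no decalcification step, which would matter in adult bone. At E15.5 and E16.5, however, the humerus has only a thin bone collar and lightly mineralised cartilage, so it can be cryosectioned at 10 µm as planned.

Cut longitudinal sections through the middle of the shaft, and pair endomucin with each matrix antibody on adjacent sections. Stain both ages together and keep confocal settings constant for each marker. Confirm that muscle vessels are outlined and that primary-omission sections are dark. Then, blind to age, measure the percentage of vessel perimeter covered in the perichondrium, at the entry site and within the ossification centre. Average by embryo, and compare ages with litters as the independent units.

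Continuous laminin and collagen IV together indicate a basement membrane, whereas fibronectin alone suggests provisional or interstitial matrix. Patchy or absent staining on invading vessels, beside well-outlined muscle vessels, indicates sparse basement membrane, and greater coverage at E16.5 would support its assembly after invasion.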